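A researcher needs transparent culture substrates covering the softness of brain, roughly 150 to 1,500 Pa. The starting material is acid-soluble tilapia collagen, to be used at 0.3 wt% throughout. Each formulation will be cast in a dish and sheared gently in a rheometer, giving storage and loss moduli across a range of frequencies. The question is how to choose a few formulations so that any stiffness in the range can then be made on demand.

A hasty design would neutralize the collagen, add NHS and EDC at a molar ratio of 0.5, and double the dose upward from a few millimolar. It would invite cloudiness, waste its lowest points, and give a curve unsuitable for interpolation. A better design follows from where the modulus comes from.

First, the storage modulus G′ reflects the density of connections that bear load. Neutralization adds fibrils as a second source of connections. Without it, fibril formation stays suppressed and chemical crosslinks set the stiffness. Therefore keep the stock in HCl at pH 3.

Second, EDC activates carboxyl groups for coupling to amines, and NHS makes the activated groups longer lived. Some NHS thus stiffens the gel two- to threefold, but ratios of 0.5 to 1 spoil linearity. Therefore fix [NHS] = 0.1 × [EDC]. This is the decisive choice, and its value is empirical.

Third, a network needs a minimum number of links and has finite sites for them. Expect no stable gel at 10 mM EDC, about 150 Pa at 22 mM, about 1,500 Pa at 100 mM, and then a plateau with no decline.

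Fourth, a curve that bends needs a middle anchor. Prepare final EDC concentrations of 22, 50 and 100 mM, dissolving the reagents in water with constant NaCl. Combine with collagen on ice, shake about 20 times, and spin for one minute at 1,000 rpm and 4 °C. Return to ice, promptly pour 2 mL per 35 mm dish, set overnight at 25 °C, and give six 40-minute PBS washes. Measure at 37 °C after 24 hours, confirming that G′ exceeds the loss modulus throughout.

Finally, for a target G between neighboring anchors (c₁, G₁) and (c₂, G₂), the EDC dose is

c = c₁ + (G − G₁)(c₂ − c₁)/(G₂ − G₁).

The expected values rest on one laboratory's material, so remeasure the anchors whenever lot, salt or pH changes.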